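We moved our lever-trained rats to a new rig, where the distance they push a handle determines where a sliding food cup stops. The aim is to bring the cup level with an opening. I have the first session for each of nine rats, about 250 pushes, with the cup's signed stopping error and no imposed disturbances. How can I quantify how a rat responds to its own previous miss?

Your rats were initially learning how far the cup travels, so a whole-session slope risks measuring that acquisition instead of ongoing correction.

For each animal, calculate robust mean errors over the last 10 pushes, the last 11, and so on through the session. Use whichever span has the tightest 95% confidence interval. Within it, robustly regress the push-to-push change in error on the preceding error, including an intercept, and negate the slope to obtain an adaptation index.

Plot that span too. If errors still drift or sit away from zero, that rat needs more practice before measurement.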